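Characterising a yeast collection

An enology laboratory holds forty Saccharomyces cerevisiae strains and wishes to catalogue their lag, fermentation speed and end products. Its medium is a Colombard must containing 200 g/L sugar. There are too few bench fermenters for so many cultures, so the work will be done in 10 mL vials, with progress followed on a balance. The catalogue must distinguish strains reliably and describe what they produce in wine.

Small fermentations can share a mean CO2 curve while differing greatly in repeatability and composition. In vented 10 mL vials, agitation increases variation between replicates, probably by supplying oxygen. A static 5 mL fill is the most consistent, a shaken 5 mL fill is intermediate, and a shaken 3 mL fill is the poorest. Agitation commonly decreases acetic acid at 5 mL, whereas at 3 mL it raises acetic acid and acetaldehyde far above wine concentrations. Both shaken fills can nevertheless reproduce the average kinetics of larger shaken vessels.

1. Sterile-filter the must, dispense 5 mL per vial, and add 2 × 10⁶ viable cells/mL.
2. Close tightly and pierce each cap with a 26G needle.
3. Hold at 24 °C without agitation.
4. Record mass two or three times a day. Express the loss in grams per litre of must and smooth it by loess with a span of 0.45.
5. Multiply initial sugar by 0.482 to obtain theoretical CO2, here 96.4 g/L.
6. Take lag as the time needed to lose 2 g/L. Subtract it from the times to 35%, 50% and 80% of theoretical CO2.
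7. Verify that less than 1.5 g/L sugar remains, then compare end products.

The evidence behind this recommendation is limited and is not uniform among laboratories, so precede the screen with a pilot of about four strains and six replicates per candidate condition. Compute CV = 100 × standard deviation / mean for each strain and trait. Average over strains, sum kinetic and metabolite CVs separately, and favour the lowest sums. The CV of total CO2 loss should be under about 3%. Suspect over-aeration if strains generally exceed both 80 mg/L acetaldehyde and 0.6 g/L acetic acid.

A fresh pilot is needed for other static volumes, vessels or species, or for sugar above 220 g/L. Where oxygen response is of interest, include shaken 5 mL vials as an additional treatment with more replicates.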